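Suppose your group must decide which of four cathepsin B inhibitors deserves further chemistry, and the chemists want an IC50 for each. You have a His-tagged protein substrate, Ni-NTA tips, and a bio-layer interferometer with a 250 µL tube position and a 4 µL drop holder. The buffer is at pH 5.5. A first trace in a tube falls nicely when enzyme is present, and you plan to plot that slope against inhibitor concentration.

Those IC50 values need slopes that reflect cutting alone. Acid loosens the tag, so substrate leaches into a tube, and even complete inhibition looks partial. In the little drop, however, net loss essentially stops. So after loading, give the tip a minute in a tube to shed excess protein. Then give it thirty seconds in a fresh drop, with the inhibitor solvent matched, and swap that for a drop of enzyme plus inhibitor. Expect a level baseline, and don't subtract the tube's drift. This rests on limited testing, so check that fully inhibited enzyme reads flat.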